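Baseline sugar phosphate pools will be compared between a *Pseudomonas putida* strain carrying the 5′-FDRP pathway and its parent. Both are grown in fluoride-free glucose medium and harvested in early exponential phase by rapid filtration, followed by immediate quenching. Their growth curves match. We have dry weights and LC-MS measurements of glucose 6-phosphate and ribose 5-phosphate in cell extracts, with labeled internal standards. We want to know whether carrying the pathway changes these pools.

We will analyze the cell extracts as usual. Extracts can miss most of a charged product such as 5′-FDRP after a day or two in fluoride, which can damage membranes even while growth appears normal. These cultures received no fluoride, so that concern does not apply, and the cells are the right fraction for these native intermediates. We will convert each analyte's ratio to its internal standard into an amount, divide by the dry weight filtered, and report differences between strains with confidence intervals across independent cultures.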